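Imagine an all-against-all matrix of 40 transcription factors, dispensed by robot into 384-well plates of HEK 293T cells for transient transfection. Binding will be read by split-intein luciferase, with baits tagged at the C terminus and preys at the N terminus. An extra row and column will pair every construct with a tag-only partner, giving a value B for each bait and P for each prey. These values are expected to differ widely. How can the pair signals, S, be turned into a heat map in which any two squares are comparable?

The wide spread in B and P is what matters here, because it gives every square its own background. A fair map must show signal relative to that background, which we can derive.

For non-binding pairs in these cells, multiplying B × P by ten multiplies the light by about five. A constant fold change per decade is a power law:

background = k·(B × P)^β, with β ≈ log₁₀5 ≈ 0.7.

Let a pair shine F times brighter than its background, so that S = F·k·(B × P)^β. The customary division gives

S/(B × P) = F·k·(B × P)^(β − 1).

The leftover factor roughly halves with each decade. Of two pairs with equal F and a hundredfold difference in product, the one with brighter controls looks about four times weaker.

To isolate F, take base-ten logarithms and write α for log k:

log F = log S − α − β·log(B × P).

This is the score. Non-binders have F near one, so they supply the coefficients. Designate perhaps 80 improbable pairings across the matrix's range of products, and measure them in triplicate in the same run as the candidates, tag-only wells and known dimers. Fit log S against log(B × P) using only these negatives, and use your own estimates of both coefficients. Score all squares and flag those beyond the calibrated range. If calls are needed, the negatives' 95th percentile is one choice of threshold, giving roughly 95% specificity.

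The shallow exponent may originate in the splicing reaction or in a floor or ceiling of the measurement, so inspect the fit and the scores of some negatives reserved from it. If the fit curves or is weak, test the readout with a dilution series and measure expression directly before drawing the map. If β comes out near one, division will serve. If the line is straight and shallower, and the reserved negatives score level against log(B × P), color the map by log F.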